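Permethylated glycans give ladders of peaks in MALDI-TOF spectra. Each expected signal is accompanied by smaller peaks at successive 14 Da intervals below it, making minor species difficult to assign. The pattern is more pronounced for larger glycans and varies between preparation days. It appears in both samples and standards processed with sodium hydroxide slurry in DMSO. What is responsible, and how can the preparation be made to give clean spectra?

The ladders come from incomplete permethylation. Each missed methyl group lowers the mass by 14.016 Da, and larger glycans have more sites to miss. The daily variation points to moisture or carbonated sodium hydroxide, followed by aged or insufficient methyl iodide and poor mixing.

Dry the glycans thoroughly and use anhydrous DMSO from a small, freshly opened bottle. Grind fresh sodium hydroxide pellets quickly under DMSO just before use, and resuspend the slurry before each transfer. For a typical sample, add about 0.5 mL of slurry and 0.2 mL of methyl iodide in a fume hood, then shake vigorously in a capped glass tube for 20 to 30 minutes at room temperature. A second portion of methyl iodide halfway through helps larger glycans.

Quench on ice with water or dilute acetic acid, extract promptly into chloroform, and wash with water until neutral. Avoid forcing the reaction with heat, which promotes degradation and side products.

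Test the fresh reagents on a large standard, such as fetuin N-glycans, aiming for a first satellite below about 5% of the main peak. If ladders persist, dry the product and permethylate it again, which can also rescue existing samples, or switch to spin columns packed with sodium hydroxide beads for better reproducibility.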